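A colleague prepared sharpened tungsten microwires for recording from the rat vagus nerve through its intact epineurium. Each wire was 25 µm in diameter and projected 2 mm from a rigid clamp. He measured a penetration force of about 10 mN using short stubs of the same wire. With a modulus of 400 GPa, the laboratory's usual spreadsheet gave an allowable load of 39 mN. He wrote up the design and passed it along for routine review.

Recalculate with a fixed-free tip, K = 2, before applying any safety margin. The spreadsheet assumes pinning (K = 0.7), yet a sharpened wire can slip on the curved sheath or roll the nerve aside. With I = πd⁴/64, the buckling load π²EI/(KL)² falls eightfold to 4.7 mN, about half the force needed.

Keep the exposed length below (π/2)√(EI/F), just under 1.4 mm for F = 10 mN, and shorten it further for scatter. This guidance is extrapolated from ganglia, so confirm it by filming insertions into fresh nerve.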